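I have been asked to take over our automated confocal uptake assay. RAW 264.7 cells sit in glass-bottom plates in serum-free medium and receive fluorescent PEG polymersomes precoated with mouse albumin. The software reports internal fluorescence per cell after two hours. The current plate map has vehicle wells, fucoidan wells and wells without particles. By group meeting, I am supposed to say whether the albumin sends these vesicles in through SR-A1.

The usual analysis would divide the fucoidan wells by the vehicle wells and call the loss receptor-dependent, but that assumes fucoidan only blocks. At saturation it can make these macrophages take up more protein-free polymersomes, across different surface chemistries. My images could show blockade and enhancement added together, and a microscope cannot separate those any better than a cytometer can.

So the plate map has to change. Above all, I need uncoated vesicles, with and without fucoidan, next to the coated ones for every surface we use. I will rinse the wells and keep serum out, or my uncoated reference will acquire a coat. Both preparations get a dose series that includes 2.5 mg/mL for 30 minutes before particles, since a subsaturating dose may reveal no inhibition.

For each independent culture, I will subtract the signal of identically treated particle-free cells and compute R, the median intensity with fucoidan divided by the median with vehicle. Then I will fit log intensity against coating, fucoidan and their interaction, with cultures as the replicates. The interaction is the test I care about. I can show R(coated)/R(bare), but only descriptively, because I do not know that both are enhanced equally.

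Suppose the uncoated wells brighten. Dimmer coated wells would then support recognition of albumin, and unchanged ones could mean masked blockade. Coated wells that brighten just as much would give me no evidence of recognition.

I will reserve wells for viability and surface SR-A1 staining at the chosen dose, and use knockdown before naming the receptor. I also want circular dichroism, because I cannot guess albumin folding from surface polarity, and zeta potential, in case albumin is simply screening negative charge.

The enhancement has no known mechanism and rests on narrow evidence. I have no correction factor to borrow, so the uncoated wells go on every plate.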